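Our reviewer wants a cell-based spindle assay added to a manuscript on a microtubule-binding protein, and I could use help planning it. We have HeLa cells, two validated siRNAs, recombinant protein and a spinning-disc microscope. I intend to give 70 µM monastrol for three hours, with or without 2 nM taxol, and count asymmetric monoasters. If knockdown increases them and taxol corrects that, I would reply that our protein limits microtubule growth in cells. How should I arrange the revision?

Run the assay, but change the reply to "The protein is involved in spindle microtubule dynamics." Knocking down DRG1 in HeLa cells produces asymmetry that taxol corrects, even though DRG1 promotes assembly, so your proposed claim could be the reverse of the truth.

Use the spinning disc to track EB3 comets in knockdown and control mitotic cells side by side. Findings vary between labs, and you should mention faster plus ends only if your own knockdown shows them. Even that would not prove the protein is a restraint, since depletion might speed growth indirectly, perhaps by leaving more tubulin free.

For direction, test the recombinant protein against buffer and BSA. Use a tubulin concentration too low for controls to assemble when looking for promotion, and one where they do assemble when looking for inhibition. Then ice both cell populations for an hour and measure prometaphase spindle volume from the moment of rewarming, so that you see any remnants that could seed regrowth. If the two assays agree, state that role in the manuscript. Otherwise, send the reviewer the involvement claim.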